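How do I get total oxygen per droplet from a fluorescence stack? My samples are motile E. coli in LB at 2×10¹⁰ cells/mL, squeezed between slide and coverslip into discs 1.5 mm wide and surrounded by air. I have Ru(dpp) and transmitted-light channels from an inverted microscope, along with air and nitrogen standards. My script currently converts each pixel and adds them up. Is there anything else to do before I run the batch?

Best answer: Yes, change which pixels enter the sum. Respiration is fast in rich medium, so oxygen will reach only about 200 µm into your 750 µm radius. Further in, bacteria lose motility and carpet the lower glass. That carpet scatters light, and your script counts the lost brightness as oxygen. Because the centre covers so much area, even a modest false reading can badly inflate the total.

Use transmitted light to draw the dense core's outline afresh in each frame, and verify under high magnification that swimming has stopped there. Don't rely on that channel to rescale the fluorescence, because it averages over depth. Mixed standards also miss the layering.

Mark the core as anoxic by inference. Outside it, subtract background, calculate F = I/I_air, and use c/c_sat = (F₀/F − 1)/(F₀ − 1), taking F₀ from the nitrogen standard and assuming linear quenching. Sum concentration times pixel area times gap height over that shell alone, or over everything when no core exists.

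The bias has not been quantified, but you can look for it in your unmasked profiles. Glass supplies no oxygen, so a rise towards the centre reveals the artefact.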